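Anyone implanting a mineralised, cell-laden gel under mouse skin might expect mineral to build on mineral. Without a bone-inducing factor, it can instead disappear within weeks, possibly because the gel's stored growth factors act only briefly. A late scan finds nothing.

Monkey blood cells can also give a deceptive blank. To stain their interferon, researchers stimulate them and then block secretion. Some species respond only briefly, so a delayed block traps little. In each case, absence at the end is mistaken for absence throughout.

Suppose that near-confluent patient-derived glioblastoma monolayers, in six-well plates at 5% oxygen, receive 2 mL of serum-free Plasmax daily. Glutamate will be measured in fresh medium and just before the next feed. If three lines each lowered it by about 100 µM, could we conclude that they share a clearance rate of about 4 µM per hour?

Here too, the observation may come after the event is over.

| Case | Trigger | Short-lived event | Late observation |
|---|---|---|---|
| Gel | Implantation | Mineral retention | Final scan |
| Blood | Stimulation | Interferon release | Delayed block |
| Tumour cells | Feeding | Glutamate uptake | Next-day medium |

The glutamate loss stays visible, unlike the mineral, but its speed does not. The calculated rate could be eightfold too low or worse, and different lines would appear identical.

The fact to learn is that Plasmax holds only about 100 µM glutamate, and these cultures can remove it within about three hours, leaving 21 with almost none. An exhausted sample reveals the supply and gives only a lower bound on rate.

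This isn't found in every laboratory, so test each line. Sample at 0, 0.5, 1, 2, 3, 6 and 24 hours, subtract changes in cell-free wells, and calculate rates only from the initial straight portion.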